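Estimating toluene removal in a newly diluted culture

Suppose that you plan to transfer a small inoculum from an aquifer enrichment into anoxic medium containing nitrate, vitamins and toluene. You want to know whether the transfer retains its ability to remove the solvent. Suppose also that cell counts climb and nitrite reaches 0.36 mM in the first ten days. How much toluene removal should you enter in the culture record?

Enter none as confirmed until you have measured toluene. Complete oxidation gives 18 nitrite per toluene if reduction stops at nitrite and biomass is ignored, so the reading seems to mean 20 µM removed. That holds only if toluene is the sole significant electron donor.

The corresponding assumption fails in one nitrate-reducing benzene enrichment. After heavy dilution into vitamin-supplemented medium, its cells multiply and produce around 0.5 mM nitrite while the benzene stays untouched. Nitrite accumulates more slowly once degradation begins. Growth on the vitamins is a possible, unconfirmed explanation for the early phase. Whether toluene cultures behave similarly is unsettled, so start with the following checks.

1. Set up a few toluene-free bottles alongside fed ones, using the same inoculum and medium. Keep the vitamins in both, since omitting them is not a proven cure.

2. Follow nitrite colorimetrically in both sets. If it rises similarly, treat that rise as background.

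3. Measure toluene by gas chromatography from the day of inoculation, along with nitrate and nitrite in the same bottles. Calculate removal as starting minus remaining toluene.

4. Plot nitrite against nitrate consumed, and toluene against nitrite. If a one-for-one rise in nitrite gives way to a slower one, check whether toluene starts falling there. Do not borrow 0.5 mM as a threshold or take a low nitrite yield alone as evidence of degradation.

5. Group bottles by how much toluene they have lost, because bottles of equal age or cell density may be at different stages.

If background appears, do not simply subtract it and convert the remainder. In the benzene culture, that understates later consumption severalfold. Use nitrite for routine estimates only if the checks show that toluene is the only significant donor and reduction stops at nitrite. Otherwise, record the nitrite as nitrate-reducing activity and take removal from the chromatograph.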